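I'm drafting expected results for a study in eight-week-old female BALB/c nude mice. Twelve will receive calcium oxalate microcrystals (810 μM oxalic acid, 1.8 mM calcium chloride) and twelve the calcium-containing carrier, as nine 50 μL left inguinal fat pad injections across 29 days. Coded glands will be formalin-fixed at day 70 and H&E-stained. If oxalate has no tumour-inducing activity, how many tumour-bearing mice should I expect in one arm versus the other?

If I imagine this study wrongly reporting tumours, my first suspect is the nine injections into one fat pad. Repeated injury causes inflammation and repair, which can promote existing abnormal cells. But it would have to produce a neoplasm within ten weeks in young mice given no carcinogen, and that is very unlikely. Spontaneous mammary tumours are rare at about eighteen weeks of age, even in nude mice. The carrier arm also receives the same injury, so it would expose any such effect.

What could that control miss? It contains no crystals, so a foreign-body granuloma could appear only in treated mice and be counted as a tumour. Each injection holds about 40 nmol of oxalate, or at most roughly 6 µg of crystals, giving about 50 µg overall. With around six weeks to settle after the last dose, I would expect small residual foci at most. To mislead, these would have to be scored as neoplasms, and on H&E, macrophages, giant cells and fibrosis are normally distinguishable from a tumour. That error is plausible if lumps are counted by palpation, but unlikely with coded histology.

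I would therefore draft zero of twelve tumour-bearing mice in the oxalate arm and zero of twelve in the carrier arm. A single incidental tumour in either would be unusual and would not establish a treatment effect. Minor scarring or fat necrosis may occur in both arms, perhaps with more inflammation around crystals, and I would record those separately from histologically confirmed tumours.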